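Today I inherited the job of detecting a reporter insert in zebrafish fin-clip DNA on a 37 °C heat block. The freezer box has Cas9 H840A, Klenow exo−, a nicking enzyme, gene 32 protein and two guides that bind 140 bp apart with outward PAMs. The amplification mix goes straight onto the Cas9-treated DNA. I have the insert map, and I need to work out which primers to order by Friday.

What will my second primer actually land on? If Cas9 stays put, as it seems to, the first new strand ends at its border and lacks the flap sequence. Checking the full primer's Tm would therefore credit about 16 bases that have no partner. Only the 3′ stretch reaching between the sites can anneal, with gene 32 protein working against it. I'll keep the flap matches as they come and grow each inward stretch until its separate nearest-neighbor Tm passes the empirical 50 °C mark, allowing roughly 15–25 bases.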